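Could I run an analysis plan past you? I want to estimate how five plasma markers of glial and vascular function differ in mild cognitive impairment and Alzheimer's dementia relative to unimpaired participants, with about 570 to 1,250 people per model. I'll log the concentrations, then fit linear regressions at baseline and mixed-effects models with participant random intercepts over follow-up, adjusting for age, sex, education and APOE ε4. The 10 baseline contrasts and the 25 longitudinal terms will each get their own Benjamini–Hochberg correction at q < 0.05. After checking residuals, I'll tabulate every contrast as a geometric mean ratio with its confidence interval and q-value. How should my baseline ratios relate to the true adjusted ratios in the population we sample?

It helps to follow one of your marker proteins from the vein to the plate. It waits in whole blood among cells and proteases, is spun, frozen and thawed, and finally meets an antibody. Along the way it might degrade or, for some vascular markers, be joined by more released from platelets. A proportional change shared by all groups cancels in your ratios, while haphazard variation mostly widens the intervals. To manufacture a ratio of 1.3, handling would have to shift one diagnostic group by 30% relative to another, and nothing you describe suggests that.

I also considered your split into families of 10 and 25 tests. Pooling them could move a borderline result across q = 0.05, but Benjamini–Hochberg changes neither the coefficients nor their ordinary confidence intervals. Your families answer distinct questions, and because you will tabulate every contrast, you avoid the exaggeration that comes from reporting only significant ones.

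Your baseline ratios should therefore be approximately unbiased estimates of the population's geometric mean ratios, adjusted for age, sex, education and APOE ε4. Some will land above the truth and some below, with each 95% interval covering it about 95% of the time. As a rough illustration, a residual standard deviation of 0.5 in natural logs, with groups of 150 and 400, gives a margin of about 10% either way. I would go ahead as planned.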